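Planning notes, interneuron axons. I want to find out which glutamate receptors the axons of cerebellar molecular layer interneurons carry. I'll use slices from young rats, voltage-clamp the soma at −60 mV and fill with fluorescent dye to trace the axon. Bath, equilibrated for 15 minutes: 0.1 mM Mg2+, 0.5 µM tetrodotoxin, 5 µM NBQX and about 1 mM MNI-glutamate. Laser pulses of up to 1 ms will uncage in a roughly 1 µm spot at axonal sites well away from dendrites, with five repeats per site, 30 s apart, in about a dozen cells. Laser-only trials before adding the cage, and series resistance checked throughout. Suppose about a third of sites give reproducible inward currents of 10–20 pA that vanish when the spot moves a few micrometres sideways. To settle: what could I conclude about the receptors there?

The conditions favour NMDA receptors: low magnesium relieves much of their block at −60 mV, NBQX suppresses AMPA receptors, and tetrodotoxin prevents spike-driven input. Ambient glycine and D-serine in slices usually supply enough co-agonist.

One concern is that NBQX is competitive, so a concentrated glutamate pulse might displace it and produce an AMPA current. However, glutamate can only occupy sites that NBQX has already vacated. With an affinity of roughly 0.1 µM, 5 µM NBQX occupies about 98% of sites beforehand, and it dissociates over tens of milliseconds or longer. Glutamate from a 1 µm spot dilutes within a few milliseconds, so very few receptors could bind enough to open. A 10–20 pA residue would require an unblocked response of many hundreds of picoamperes or more, which is implausible for so little axonal membrane. Kainate receptors are less completely blocked, but remain a much less likely source.

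A second concern is that glutamate might reach dendrites, whose NMDA receptors are sensitive to low concentrations. Distant receptors would respond similarly after a small sideways shift, whereas these currents vanish within a few micrometres of a traced axon. Together with the distance from dendrites, this argues strongly for a local source. The laser-only trials address direct light artefacts.

The supported reading is that these young interneuron axons carry functional glutamate receptors, most likely NMDA receptors, with a patchy detectable distribution. At roughly 3 pA per open channel, the currents represent a handful of simultaneously open channels, or somewhat more allowing for cable attenuation. A decay over tens to hundreds of milliseconds would fit, and reversible block by D-AP5 would confirm the identity. Silent sites need not lack receptors, since small or distant responses could be missed, and axonal AMPA receptors remain untested because they were blocked throughout.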